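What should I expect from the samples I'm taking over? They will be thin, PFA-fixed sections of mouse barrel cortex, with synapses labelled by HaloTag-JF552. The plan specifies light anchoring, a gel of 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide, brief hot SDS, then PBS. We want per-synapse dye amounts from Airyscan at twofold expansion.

I notice that the label is secured only indirectly, and that we then disturb the middle link. A chain of attachments can fail at any point, so one strong bond guarantees little.

JF552 should stay on HaloTag, but denatured protein may leave the gel. I therefore expect amounts that could be too low, though I can't say how far. PBS will also curb expansion, so neighbouring synapses may merge.

I'd expect better with no softening. After an hour in 0.033 mg/ml acryloyl-X and embedding in this gel, three 1-hour washes in pure water should give uncracked sections at only about twice their original width. Voxels should be up to roughly eightfold dimmer, with total signal preserved.

Since outcomes differ among labs, I'll test that prediction on one section, looking for damage and comparing landmark distances and background-subtracted regional sums before and after.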